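My first reading of the polymerase case was wrong: I took an extra matching base to mean a better primer. With a rigidly held template, that primer can work weakly, then fail when another nucleotide is supplied, probably because the nucleotide takes the active site. More generally, the amount supplied says little when access is contested.

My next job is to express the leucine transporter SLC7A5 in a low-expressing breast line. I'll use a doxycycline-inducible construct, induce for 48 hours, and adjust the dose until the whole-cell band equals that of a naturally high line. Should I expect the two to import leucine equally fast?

I would be sending extra molecules after a resource that already has users, and some may lose out. SLC7A5 needs SLC3A2 to get to the surface, as several other transporters do. My added protein is the primer, SLC3A2 is the active site, and those transporters are the nucleotide. I therefore suspect slower import, and could wrongly conclude that high leucine uptake does nothing for these cells.

The closest precedent is SLC7A11, which uses the same partner. When added to low-expressing cells, it tends to give less cystine uptake than its band promises, probably through competition, so lines must be matched by uptake. That evidence is thin, and I can't assume it transfers. I'll induce several levels, including some clearly above the reference band, and measure initial leucine uptake per cell beside parental and reference cells. I'll use the dose that matches transport, which should give a stronger band if my suspicion holds.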